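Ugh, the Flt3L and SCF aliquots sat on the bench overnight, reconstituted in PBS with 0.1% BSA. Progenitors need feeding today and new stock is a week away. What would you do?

I'd use them and feed today. Both cytokines are reasonably stable with carrier protein, and one night at room temperature will probably have cost little activity.

1. Check that the tubes stayed closed and the liquid is clear. Discard anything cloudy, but don't filter clean aliquots, since you'll lose much of a small volume.

2. Keep them at 4°C for the week and avoid refreezing, which adds another stress.

3. Feed at your usual concentration. If you normally work near the minimum effective dose, using about 1.5 times as much is reasonable insurance, provided all the groups you're comparing get the same.

4. Check counts and viability after two to three days against your usual expansion. If you can find an unexposed aliquot, feed a few wells with it alongside for a direct comparison.

If growth clearly lags, borrow from a neighboring lab, as anyone culturing hematopoietic progenitors is likely to have both. Check the species, because human SCF works poorly on mouse cells. Failing that, double the dose until the delivery arrives.

Note which cultures received these aliquots, and check their phenotype before any important experiment. If the cells are irreplaceable and you have enough, freeze a vial today as a backup.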